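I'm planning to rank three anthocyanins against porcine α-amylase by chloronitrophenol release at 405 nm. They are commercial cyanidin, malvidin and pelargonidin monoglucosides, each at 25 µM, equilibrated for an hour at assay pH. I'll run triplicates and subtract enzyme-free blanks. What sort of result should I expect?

Best answer: Reading a coloured product through a coloured sample raises the question of whether the sample alters the product's signal, which a product-free blank would miss. Black carrot preparations can raise the apparent rate enough to hide inhibition, perhaps through compounds carried along from the root. Reports are mixed, so anyone using those should check a null by calorimetry.

That problem needs a preparation that distorts the readout, though, and you have commercial monoglucosides at low concentration. Such compounds generally rank alike by absorbance and by calorimetry. You are also well below the roughly 50 µM limit above which their own colour swamps the signal.

Expect modest slowing, around 10–25% for the cyanidin compound. Run the plate as planned, subtract each blank, and compare initial rates relative to the control, reporting a tie if the three differ by no more than replicate error, as is likely at this dose.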